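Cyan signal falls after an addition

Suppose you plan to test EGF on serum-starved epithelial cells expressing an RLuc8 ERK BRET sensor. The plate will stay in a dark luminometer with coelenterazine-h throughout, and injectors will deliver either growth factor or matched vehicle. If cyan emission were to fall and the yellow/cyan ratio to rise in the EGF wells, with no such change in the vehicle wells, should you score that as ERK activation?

Rejecting this trace as a donor artifact would discard a real response. The pattern does resemble one caused by illumination: a five-second exposure to 440 nm light weakens cyan output from RLuc8 and coelenterazine-h and elevates the sensor's ratio, with brightness restored inside two minutes. That matters when an optogenetic switch such as CRY2 is triggered during recording, and it is the reason for stimulating those cells at 490 nm.

These cells receive no external blue light. Greater energy transfer in the activated sensor lowers donor emission relative to acceptor emission, so a cyan decrease with a ratio increase is the expected result. The vehicle wells account for injection, dilution and ordinary substrate decay.

Analyze the plate normally. Subtract background from each channel, divide yellow by cyan at every time point, and normalize each well to its own ratio before injection. Compare replicate EGF and vehicle wells over the same interval. Keep the protocol as it stands and report the EGF-dependent increase as ERK activation.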